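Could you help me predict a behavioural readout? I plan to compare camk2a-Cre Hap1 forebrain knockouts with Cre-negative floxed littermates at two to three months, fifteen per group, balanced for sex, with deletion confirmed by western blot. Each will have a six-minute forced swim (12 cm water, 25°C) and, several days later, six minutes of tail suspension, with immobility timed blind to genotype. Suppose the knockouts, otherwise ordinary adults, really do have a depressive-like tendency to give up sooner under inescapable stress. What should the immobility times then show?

Let's follow one mouse. It lands in the water, paddles and scrabbles at the wall for a minute or two, then increasingly floats. Six minutes at 25°C cools it somewhat, but its littermates cool similarly. Dried, warmed and rested for several days, it meets tail suspension physically recovered, and again alternates struggling with lengthening pauses. Any memory of the swim is an experience both groups share.

Could a knockout stop because it can't keep going? We would need weakness or fatigue substantial enough to curtail a few minutes of intermittent effort. Losing Hap1 throughout the body severely impairs early feeding and growth, but this deletion is largely postnatal and in forebrain neurons, and we are assuming otherwise ordinary adults. That makes a motor explanation unlikely, and normal weight and open-field activity would support dismissing it.

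So we should see longer immobility in the knockouts than in their Cre-negative littermates in both tests, with an earlier first pause. In the swim, the gap should be clearest over the conventionally scored last four minutes, while for suspension we score all six. Individual values will overlap, and the size of the gap depends on how strong the tendency is.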